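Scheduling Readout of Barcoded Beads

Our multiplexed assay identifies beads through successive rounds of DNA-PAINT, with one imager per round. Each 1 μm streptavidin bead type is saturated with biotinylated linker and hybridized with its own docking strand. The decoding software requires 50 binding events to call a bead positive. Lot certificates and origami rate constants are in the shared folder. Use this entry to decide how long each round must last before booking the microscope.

The mean time to collect 50 events is approximately 50/(N × k_on × c), where N is the accessible site count and c is imager concentration. Measure N before scheduling.

1. Budget initially for hundreds of sites per bead. The certificate's capacity, around 3 × 10⁵, can be a thousandfold higher and would make rounds far too short. Packing estimates and bulk assays also ignore accessibility. The shortfall is known from only one product, so calibrate ours.
2. Record a calibration movie with HILO and an astigmatic lens, because TIRF misses most of each bead.
3. Begin at 500 pM for 30 minutes with 100 ms frames. For k_on = 10⁶ M⁻¹ s⁻¹, this gives n = k_on × c × t = 0.9 events per site, close to the target of one. Lower c if spots overlap.
4. Identify beads by autofluorescence and extract their clouds with DBSCAN. Reject misshapen clouds, and log the fraction of beads at background level, since these may never decode.
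5. Link localizations across consecutive frames so that each binding counts once. Split groups separated by more than the mean lateral uncertainty. Avoid whole-bead qPAINT when bindings coincide, because overlap hides dark intervals.
6. Simulate event totals E over a range of N, using k_on × c and the imager's off-rate. Convert each observed total to N from this curve, which corrects for unvisited and revisited sites. Compare with E/n to catch mistakes.
7. Verify that N is stable with half the movie and a changed concentration. Confirm that noncomplementary beads yield far fewer events, to rule out sticking.
8. Record the distribution as origami-equivalent accessible sites. It does not measure total loading, and densities beyond about 2,000 per μm² are unvalidated.
9. Schedule from the low end of the distribution, adding margin for random arrivals. Reuse the calibration on-rate, because the checks cannot expose an error in it. For example, 200 sites at 500 pM need about 500 seconds on average.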